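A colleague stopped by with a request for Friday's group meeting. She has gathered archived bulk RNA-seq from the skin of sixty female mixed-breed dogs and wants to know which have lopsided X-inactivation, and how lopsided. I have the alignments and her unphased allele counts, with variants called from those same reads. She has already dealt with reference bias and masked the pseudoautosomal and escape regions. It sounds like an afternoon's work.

A quick list of high X ratios could include dogs whose alleles are uneven elsewhere too, exaggerating both their skew and the spread among dogs. Her bias filter won't prevent that, and neither will a beautifully tight fit. Mixed material might explain such samples, but that is unproven.

So each dog gets three fits: the X and the two autosomes nearest its size, all with identical calling and filters. I need ten reads per allele, the deepest SNP per gene and at least ten SNPs per chromosome. I'll fold reference fractions to x = max(r, 1 − r), then find the maximum-likelihood μ in 0.5–1 for Normal(x; μ, σ) + Normal(x; 1 − μ, σ).

Either autosome reaching 0.60 disqualifies the dog. One is enough, since dogs can show imbalance on a single autosome, and its source might touch the X. I'll plot all three and check that ordinary autosomes sit at 0.50–0.60.

She gets approximate cell fractions only for dogs that pass, with a warning that near-total skew escapes RNA-only calling.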